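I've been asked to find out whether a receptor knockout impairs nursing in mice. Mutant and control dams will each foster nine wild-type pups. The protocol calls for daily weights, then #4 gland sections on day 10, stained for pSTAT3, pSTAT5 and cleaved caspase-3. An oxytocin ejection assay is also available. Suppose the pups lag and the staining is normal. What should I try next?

I needn't worry that the pups carry a growth defect from the mutation, since they're all wild-type fosters.

Before changing hypotheses, though, I should ask how much of the system I'll have examined. A search of one compartment can come up empty simply because the fault lies in another. I'll have seen one gland pair out of five, and could spend months on ejection while milk-producing tissue is disappearing elsewhere.

Thoracic #3 can involute early in a mouse whose #4 markers look normal. With the cause unknown, I can't predict whether this receptor would produce that split.

So #3 comes next, and since I can't go back for it, I'll collect it alongside #4 from the start. Both get alveolar counts and all three stains, against position-matched controls. I'll also record which teats are suckled and check those records if #3 has regressed, because an abandoned gland involutes anyway. If both are normal, ejection, milk composition and maternal care move up the list.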